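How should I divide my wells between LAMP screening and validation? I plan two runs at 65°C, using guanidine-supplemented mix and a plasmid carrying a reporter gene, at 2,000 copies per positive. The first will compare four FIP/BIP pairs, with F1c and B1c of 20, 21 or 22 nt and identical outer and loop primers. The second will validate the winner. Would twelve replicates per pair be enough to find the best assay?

Best answer. Replication only sharpens a comparison among the designs you include, and yours cluster around one conventional value. That value suits a duplex between free strands. When a strand doubles back on itself, a shorter match is probably enough, and a longer oligo may simply have more ways to misbehave.

Since F1c and B1c double back to form LAMP's stems, twelve replicates could give you a very precise ranking that misses the best assay entirely. Your second run would then validate something needlessly slow or prone to background.

Stems of 12-17 nt often do better at this temperature, so fill the first run with a ladder. Take bases off the 5′ ends of both stems, aiming for 17 nt (Tm about 57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Don't skip a rung, because performance changes irregularly with length, and some sets become clean only at the bottom.

Four positives and four no-template controls per pair make 32 wells. Read them for 90 minutes, judge cleanliness by the worst control, and use speed to choose among the cleanest. Spend the second run on about 20 negatives and a dilution series in your real matrix, since trimming's effect on detection limit isn't established.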